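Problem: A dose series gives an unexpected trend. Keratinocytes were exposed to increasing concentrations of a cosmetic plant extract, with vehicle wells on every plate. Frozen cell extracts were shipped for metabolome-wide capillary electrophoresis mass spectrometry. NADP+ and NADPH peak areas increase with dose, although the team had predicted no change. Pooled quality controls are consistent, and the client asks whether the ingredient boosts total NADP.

Possible cause: The trend may be real, but these cofactors deteriorate and interconvert before reaching any instrument. If dosing changes extract chemistry, signal loss can track dose and even disguise a decline. Pooled controls cannot reveal this. Such reversals are thinly documented, so test directly.

Action: Look for conflicting trends in NADP precursors, pentose phosphate intermediates and NADP-dependent products. Whatever you find, repeat vehicle and the key doses with about five fresh wells each, plus protein and spike wells.

Aspirate and immediately quench with chilled 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Keep on ice for three minutes, then neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL. Delay costs NADPH. Centrifuge cold and obtain same-day targeted LC-MS measurements against new standard curves for both forms.

Verification: Add each cofactor individually to the quench solvent at every dose tested. Check for conversion, and confirm that recovery, (spiked − unspiked) / added, varies far less than the claimed response. Give the client the validated molar total per unit protein, noting any departure from the original trend.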